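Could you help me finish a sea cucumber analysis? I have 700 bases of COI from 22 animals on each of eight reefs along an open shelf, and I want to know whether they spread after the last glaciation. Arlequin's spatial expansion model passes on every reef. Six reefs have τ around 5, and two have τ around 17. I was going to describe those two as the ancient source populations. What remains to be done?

Hold off on naming sources, because all eight reefs could share one history. With two nonzero mismatch peaks, τ tends to track whichever dominates locally, and the test can still pass.

First overlay each reef's observed and expected curves, looking for ignored peaks. Then pool the reefs, checking that pooled peaks also recur within reefs, since structure alone can create them. Do not average your τ groups.

Next, simulate single and double expansions in SPLATCHE, modified if necessary, starting the second in an empty grid with about 50 founders. Take times from your peaks and match your sampling. Compare your curves with individual runs and with the mean and 95% envelope of 1,000 replicates. Neutrality tests need not be significant.

For each supported peak, calculate years = mode × g/(2μ × 700), using generation time g in years and a range of per-site, per-generation rates μ.

Evidence for this approach is thin, so keep the dates provisional. Map haplotype clusters and add nuclear markers to check for secondary contact or old subdivision.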